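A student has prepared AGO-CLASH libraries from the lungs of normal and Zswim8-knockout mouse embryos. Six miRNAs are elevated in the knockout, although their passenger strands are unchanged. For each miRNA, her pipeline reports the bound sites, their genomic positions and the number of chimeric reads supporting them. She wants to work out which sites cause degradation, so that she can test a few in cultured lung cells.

A shortlist drawn hastily from the largest counts would confuse frequent capture with the ability to destroy a miRNA. A chimera requires a transcript to be present, bound and ligated. For one miRNA, approximately:

reads ∝ transcript abundance × site occupancy × ligation efficiency.

None of these factors measures the conformational change in AGO that leads to degradation. Reads therefore establish contact, and high cutoffs risk losing triggers.

That change usually requires pairing at both ends of the miRNA. Hence, extend peaks about 10 nucleotides upstream and select UTR or noncoding sites with perfect seeds, no subsequent mismatch run above seven, and at least six contiguous pairs among the miRNA's last 13 bases.

If both contacts matter, evolution should tend to preserve both, so each needs positive vertebrate phyloP.

Ordinary targets also have seeds, so the informative quantity is the minimum free energy of the 3′ region alone against the target. Rank from most negative, and test about three sites per miRNA by knockdown and then site deletion.

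This reasoning has uneven support across labs. Verify that it recovers known triggers in these libraries.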